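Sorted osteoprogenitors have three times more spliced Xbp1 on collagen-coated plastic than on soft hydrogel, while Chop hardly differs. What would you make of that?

If they have been in culture for days, my best guess is that cells on plastic are making and secreting more matrix, and using IRE1 and XBP1 to expand their ER capacity. Stiff substrates favour osteogenic differentiation, and XBP1 is part of that programme. Chop depends mainly on PERK and ATF4, so its staying flat fits an adaptive response, although a single time point could miss an earlier peak.

If you harvested within a day of plating, I'd suspect spreading first. In osteoblast-like MC3T3-E1 cells, replating alone triggers splicing that peaks around six hours, settles by 24 and is weaker where cells spread less, as yours probably do on soft gel. Primary cells may differ, and flat Chop doesn't settle it, so sample both surfaces at 6, 24 and 48 hours. An early gap that closes points to spreading.

I wouldn't credit stiffness yet, because the surfaces also differ in chemistry and probably in collagen presentation, spreading and cell density. The cleanest test is soft versus stiff versions of the same gel, around 1 and 30 to 40 kPa, with identical collagen coupling and matched density and time since plating. Freshly sorted cells would also show whether splicing rises on plastic or falls on the gel.

From your existing cDNA, check spliced relative to total Xbp1, since more transcript alone could explain the difference, and use two reference genes other than actin, which responds to mechanics. Then measure Dnajb9 and Sec61a1 as XBP1 targets, with Col1a1, Sp7 and Alpl for differentiation. If these rise together, the secretory explanation looks good. If Trib3 and Hspa5 also climb strongly, broader ER stress is more likely.

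Include a four-hour tunicamycin control on both surfaces to show that Chop can respond. Should the pattern hold, inhibiting IRE1 with 4µ8C would test whether the splicing matters for differentiation.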